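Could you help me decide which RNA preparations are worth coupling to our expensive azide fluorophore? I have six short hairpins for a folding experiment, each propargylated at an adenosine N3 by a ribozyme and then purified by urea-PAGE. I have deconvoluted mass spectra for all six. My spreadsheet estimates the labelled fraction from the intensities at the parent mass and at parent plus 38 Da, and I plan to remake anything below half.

Change the product column to +28.03 Da first, or you may discard your best preparations. During denaturing gel purification, N3-propargyladenosine opens with water and then deformylates, apparently almost completely, leaving an aminoimidazole that still clicks. Inspect +38.02 and +56.03 Da too, in case any intact adduct or formamide remains. Estimate the labelled fraction as the sum of those three intensities divided by that sum plus the parent intensity. Since ion intensities are only approximate measures of abundance, check your chosen hairpins by copper-catalysed biotin azide click and gel shift before spending the dye.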